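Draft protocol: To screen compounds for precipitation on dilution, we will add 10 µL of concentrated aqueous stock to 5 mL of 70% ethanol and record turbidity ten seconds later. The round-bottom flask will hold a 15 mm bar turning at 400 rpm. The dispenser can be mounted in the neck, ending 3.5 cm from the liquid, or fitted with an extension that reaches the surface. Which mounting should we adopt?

Comments: This looks like a choice of convenience, but it sets how fast the addition is travelling when it meets the bath. Feed with no momentum probably dwells in the top layer. Feed that has dropped some distance can reach the currents beneath, provided that they are strong enough to spread it.

With the extension, expect mixing to take around fifteen seconds. Your reading would come while the stock was still patchy, and a passing local cloud could get a soluble compound marked as insoluble.

Prefer the neck. That fall shortens mixing about fivefold at your speed, and nearer eightfold at 800 rpm, so it does at least as much as doubling the stirring. Near 200 rpm the advantage is lost. Concentrated stocks may behave differently, so confirm the choice as follows.

1. Clamp the outlet at 0, 1.75 and 3.5 cm from the liquid surface, and test each at 200, 400 and 800 rpm.
2. Add one drop of equivalent base to acidified methyl red and thymol blue, filming at 240 frames per second, at least four times per condition.
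3. Time the 95% approach of the green channel's spatial standard deviation to its final value.
4. Adopt a height and speed whose repeats all finish well before ten seconds, and verify them with a real stock.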